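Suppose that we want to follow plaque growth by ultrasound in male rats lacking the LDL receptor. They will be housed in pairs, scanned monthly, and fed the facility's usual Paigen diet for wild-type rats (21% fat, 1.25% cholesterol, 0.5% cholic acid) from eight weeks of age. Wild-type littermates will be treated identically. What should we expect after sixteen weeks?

Notice that a challenge suited to normal animals is being transferred to animals with a weakened means of disposing of it. When intake outruns removal, a substance can accumulate fast enough to cause acute injury long before any chronic disease develops.

Here the challenge is dietary lipid, and the missing receptor is a major route of removal. We would expect more plaque in the mutants, provided that they live to be scanned. Early deaths could leave no mutant group, or only its least affected members, whose scans would understate the disease.

For this strain, that is only a suspicion, drawn from a related model. In ApoE knockout rats, this diet can kill every animal within two weeks, suddenly and apparently through pulmonary edema, although wild-type rats tolerate it for months. Lipid overload is the probable cause. Results differ between laboratories, and losing the receptor is not the same as losing ApoE, so survival must be tested directly.

Use chow if it gives enough disease. Otherwise, pilot a milder diet in a few mutants for at least four weeks, leaving the rest on chow. Check breathing and activity at least twice daily, and measure lipids at baseline, around day five and weekly. Withdraw the diet if lipids keep climbing steeply, and euthanize any rat with labored breathing.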